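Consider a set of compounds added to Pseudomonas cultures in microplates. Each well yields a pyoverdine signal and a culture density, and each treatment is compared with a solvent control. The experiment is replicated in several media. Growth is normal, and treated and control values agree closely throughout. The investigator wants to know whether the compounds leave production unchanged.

Supernatant signal is approximately S = B + kNq, where B is background, N is density, q is pyoverdine per cell and k is a constant. Subtracting a compound-only blank and dividing by N leaves kq. The treated-to-control ratio R then cancels k.

However, the vessel need not cancel. As an illustrative model, let cells have capacity p, let a compound leave a fraction f of it, and let the vessel impose a ceiling C. Then R = min(fp, C)/min(p, C).

Whenever C lies below both fp and p, R equals 1 despite inhibition. Replication only sharpens that value, and other media may meet a ceiling too. R reveals f once C reaches p.

Because oxygen supply plausibly sets C, retest every compound in flasks at one-tenth fill and about 180 rpm, at its highest screened dose that spares growth. Run matched plates, with separate solvent controls, at least three biological replicates and comparable sampling phases. Claim no substantial effect under those conditions only if both confidence intervals for R exclude meaningful change. Report both formats if they differ.

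The evidence is sparse and the oxygen explanation unproven. Varying the fill in identical flasks helps test it.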